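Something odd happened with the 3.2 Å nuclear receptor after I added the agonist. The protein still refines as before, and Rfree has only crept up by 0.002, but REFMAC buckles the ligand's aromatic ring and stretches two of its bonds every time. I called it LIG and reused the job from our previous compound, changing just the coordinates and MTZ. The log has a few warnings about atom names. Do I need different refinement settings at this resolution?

Probably not. The likeliest problem is that the reused job still loads the previous compound's dictionary. If both are called LIG, REFMAC applies the old bonds and angles wherever atom names match, which explains the distortion and the warnings. One ligand barely affects Rfree.

To confirm, open the CIF named in the log and compare its atoms and bonds with your agonist. If no CIF was supplied, REFMAC may be using an unrelated library entry or guessing restraints.

Generate a fresh dictionary from the agonist's SMILES with AceDRG or Grade2, checking stereochemistry and protonation. Give it a code that doesn't clash with the monomer library. Delete the distorted ligand, load the new CIF in Coot and fit the coordinates generated with it, so the atom names agree. Then set up a new REFMAC job with that CIF and remove any leftover LINK records or external restraints for the old compound. The warnings should disappear and the ring should stay flat.

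If it still distorts, look for overlapping waters or a duplicate ligand, and check that the ring has plane restraints. Only tighten the weight if the protein geometry is also loose, with a bond RMSD much above 0.01 Å. At 3.2 Å, check the pose against an omit or polder map too, since good restraints can make a wrong orientation look tidy.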